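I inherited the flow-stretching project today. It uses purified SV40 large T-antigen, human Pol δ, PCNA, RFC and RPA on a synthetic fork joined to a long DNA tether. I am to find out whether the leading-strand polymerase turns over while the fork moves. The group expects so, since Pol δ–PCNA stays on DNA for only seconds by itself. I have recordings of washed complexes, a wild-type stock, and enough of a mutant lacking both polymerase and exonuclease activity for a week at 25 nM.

My instinct is to add mutant and wait for shorter runs. But T-antigen binds Pol δ tightly and can hold it for minutes, so the solo lifetime doesn't establish turnover. Extra polymerase might also stabilize the hexamer, making runs longer.

I'll think in terms of L ≈ v/(k₀(c) + k_ex·c), with run length L, speed v, mutant concentration c, spontaneous stopping rate k₀ and displacement constant k_ex. Because k₀ may fall as c rises, mutant versus buffer cannot isolate k_ex.

I therefore need three conditions after washing: no free polymerase, 25 nM wild type and 25 nM mutant. Matching gains in uninterrupted length would suggest stabilization, while mutant runs shorter than wild-type runs would suggest exchange. To argue for displacement, I also want them below the washed baseline, since replacing an enzyme that already left shortens nothing.

Next I'll see whether mutant extends unwinding by T-antigen alone, recognizable at about 1 bp/s. I'll also assemble with mutant and supply wild type, where failed rescue would argue against exchange. Any conclusion will cover only the leading strand at this concentration.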